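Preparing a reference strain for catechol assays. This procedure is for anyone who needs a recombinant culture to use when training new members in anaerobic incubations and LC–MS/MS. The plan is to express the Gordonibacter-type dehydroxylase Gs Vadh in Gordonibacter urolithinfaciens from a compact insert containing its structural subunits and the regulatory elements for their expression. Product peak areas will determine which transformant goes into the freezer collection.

1. Note the enzyme and host, since the pairing determines the insert. The Eggerthella lenta dopamine and catechin dehydroxylases are inactive in G. urolithinfaciens unless their own accessory genes accompany them. This procedure uses Gs Vadh, which works in that host with no transferred accessory set, so the compact design is appropriate.
2. Assemble the insert as planned and verify it by sequencing. Extending it to take in accessory genes would add unnecessary cloning.
3. Introduce the plasmid and the empty vector into separate portions of the same host culture. The second strain will reveal any conversion due to the host itself.
4. Incubate several transformants anaerobically with the enzyme's catechol substrate, alongside the empty-vector strain and the donor. The donor confirms that the medium and handling permit the reaction.
5. Measure the dehydroxylated product by LC–MS/MS against a standard. Trainees need a culture that performs the reaction, which protein detection alone cannot establish.
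6. Choose a transformant that forms product clearly above the empty-vector background, and freeze it as the reference stock.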